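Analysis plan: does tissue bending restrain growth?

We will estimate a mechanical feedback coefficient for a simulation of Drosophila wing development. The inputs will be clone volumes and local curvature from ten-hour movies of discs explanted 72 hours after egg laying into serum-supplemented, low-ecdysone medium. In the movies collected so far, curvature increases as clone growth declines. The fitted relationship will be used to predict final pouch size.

The coefficient will be fitted only after the medium has been checked. Curvature increases with time, so any gradual loss of growth caused by culture would be misread as feedback and would shrink the predicted pouch. Extracellular adenosine is one candidate, because it can inhibit fly cell proliferation.

1. Sibling discs will receive either 8.3 ng/ml adenosine deaminase (ADA) or vehicle from dissection onward. Unimaged discs will control for phototoxicity. Methoprene will be omitted, as it is reportedly unhelpful.
2. Clones will be segmented in three dimensions, with three consecutive frames averaged for each hourly volume. Rates will be calculated as ln(V₂/V₁)/(t₂ − t₁).
3. Late rates and mitotic counts will be compared, with discs as replicates. Evidence for ADA is qualitative, so no effect size will be assumed.
4. If ADA prolongs growth, only supplemented movies will enter the feedback fit, with time in culture as a covariate.
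5. If slowing persists, oxygen supply, compression by the mount and insulin signalling will be examined before the decline is attributed to bending.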